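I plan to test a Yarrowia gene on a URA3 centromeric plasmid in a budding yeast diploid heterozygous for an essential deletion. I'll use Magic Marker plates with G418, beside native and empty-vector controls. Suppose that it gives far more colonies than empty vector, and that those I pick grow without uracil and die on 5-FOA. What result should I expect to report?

You would be judging function against a background of stray survivors, and comparisons of that sort can lose faint effects. That is probably part of why these plates can miss about a third of real rescue. Labs have had mixed experiences, so a construct resembling empty vector should be checked in tetrads.

Yours, though, would stand well clear of the background, and death on 5-FOA would show that the cells need the plasmid. A tendency to overlook rescue doesn't undermine rescue that you can see. False positives are less well studied, but a clear, plasmid-dependent excess meets the working standard. Report "complements, by plating", show both controls and the 5-FOA result, and carry on without dissecting.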